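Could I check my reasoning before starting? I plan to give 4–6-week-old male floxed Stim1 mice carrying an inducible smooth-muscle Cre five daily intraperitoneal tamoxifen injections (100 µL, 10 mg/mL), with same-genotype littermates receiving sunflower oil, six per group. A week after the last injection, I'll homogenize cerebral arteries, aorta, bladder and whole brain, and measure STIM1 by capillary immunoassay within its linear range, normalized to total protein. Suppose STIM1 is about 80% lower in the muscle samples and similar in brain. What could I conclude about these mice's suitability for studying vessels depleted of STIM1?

Let's start with what the assay sees, which is STIM1 antibody binding per unit of total protein, averaged over every cell in the homogenate. If deletion had failed, we would expect similar signals in both groups.

Could tamoxifen or Cre activation lower STIM1 without deletion? Only one group gets the drug, so we should consider it. However, it would have to remove four-fifths of the protein in three muscle tissues, persist a week after dosing and spare the brain, which tamoxifen reaches. A modest shift is conceivable, but that pattern is far better explained by excision.

We should also ask where the remaining 20% sits. Endothelium, fibroblasts and nerves retain STIM1, so depletion within muscle cells may exceed 80%, although some could have escaped recombination or retained old protein. Brain contains too little smooth muscle for its loss to register.

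We can conclude that these mice show substantial STIM1 depletion, consistent with smooth-muscle selectivity, and are suitable for studying depleted vessels at this time point. We shouldn't claim complete loss in every cell. For later functional experiments, tamoxifen-treated mice carrying Cre without the floxed allele would help separate subtler drug effects from those of STIM1 loss.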